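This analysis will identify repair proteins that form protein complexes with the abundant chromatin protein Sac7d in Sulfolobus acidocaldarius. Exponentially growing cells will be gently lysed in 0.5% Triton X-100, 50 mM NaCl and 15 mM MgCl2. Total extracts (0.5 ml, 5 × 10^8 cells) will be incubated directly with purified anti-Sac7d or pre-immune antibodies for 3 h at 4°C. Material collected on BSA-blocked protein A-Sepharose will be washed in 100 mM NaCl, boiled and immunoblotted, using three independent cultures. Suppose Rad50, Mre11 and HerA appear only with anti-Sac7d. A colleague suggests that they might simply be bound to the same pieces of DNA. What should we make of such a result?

I picture myself as a Sac7d molecule in this culture. I am small, very abundant and fairly indifferent to sequence, covering about four base pairs wherever I land on the chromosome. When Triton opens my cell, nothing in the procedure deliberately cuts or removes that DNA. Pipetting breaks it, but probably into pieces many kilobases long, each carrying roughly hundreds of my fellows. Rad50, Mre11 and HerA also bind DNA, and the new broken ends give them extra places to settle.

For the next three hours I sit in 50 mM NaCl, where DNA binding is favourable. I may hop off, but another Sac7d takes my place. Could the 15 mM magnesium let endogenous nucleases free me? They would need to reduce nearly all the DNA to tens of base pairs, and enzymes adapted to about 75°C will do very little at 4°C. Magnesium weakens my grip somewhat, but hardly enough to strip the DNA.

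Then an antibody catches me, and my whole fragment comes along, including proteins thousands of base pairs away. A 100 mM NaCl wash is too mild to reliably dislodge them. Pre-immune antibody captures neither me nor my DNA, so that lane stays clean whether or not I ever touched a repair protein. Since the three proteins associate with one another, finding all of them adds little independent evidence.

I therefore think the colleague's explanation is the likeliest one. The result shows recovery with Sac7d-bound chromatin, possibly arising after lysis, and does not establish a protein complex. I would split the extract and compare untreated, Benzonase- or DNase I-digested, and ethidium bromide-treated portions. I would digest warm, confirm that the DNA is gone because Sac7d can protect it, and check for equal Sac7d recovery. I expect the repair signals to fall sharply. Any that persist would merit a binding test with purified, DNA-free proteins.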